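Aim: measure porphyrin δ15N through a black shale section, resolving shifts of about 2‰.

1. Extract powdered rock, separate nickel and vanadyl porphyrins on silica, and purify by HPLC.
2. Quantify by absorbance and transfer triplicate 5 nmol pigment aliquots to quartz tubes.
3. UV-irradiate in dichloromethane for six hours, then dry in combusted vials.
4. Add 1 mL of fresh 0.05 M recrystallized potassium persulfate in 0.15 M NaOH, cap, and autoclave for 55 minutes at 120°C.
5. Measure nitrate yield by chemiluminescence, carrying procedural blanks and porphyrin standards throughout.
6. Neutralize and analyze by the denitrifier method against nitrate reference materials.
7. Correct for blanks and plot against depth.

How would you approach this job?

Each 5 nmol aliquot contains 20 nmol of nitrogen and roughly 160 nmol of carbon. The first question is whether oxidation can go to completion, since partial conversion could fractionate the nitrogen. The reagent supplies 50 µmol of persulfate against a rough demand of 0.5 µmol, about a hundredfold excess. Its decomposition releases around 100 µmol of acid against 150 µmol of hydroxide, so the digest should remain alkaline.

Persulfate decomposes within minutes at 120°C, so resistant metalloporphyrins in a poorly wetted film could outlast it. The preceding UV treatment addresses this by breaking the macrocycles into more readily oxidized fragments. Nitrate yields and porphyrin standards would reveal incomplete conversion or losses during transfer. Residual dichloromethane could compete for oxidant, since one microlitre contains roughly 16 µmol, but it is very volatile, and a few micrograms of dried pigment cannot retain anything close to that amount.

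Reagent nitrogen is the next concern. An illustrative 1 nmol blank differing from the sample by 10‰ would shift the result by roughly 0.5‰ before correction, and considerably less afterwards. Recrystallized persulfate and procedural blanks address this directly. The digest contains about 20 µM nitrate, and its 20 nmol is enough for a typical denitrifier measurement of 10–20 nmol after a small portion is taken for chemiluminescence. Autoclaving destroys the oxidant and neutralization removes the excess alkali, leaving a salt load the bacteria should tolerate. Nitrogenous contaminants from the shale are limited by HPLC, and substantial carryover would tend to appear as yields above those predicted by absorbance.

None of these risks appears large enough to obscure a 2‰ shift, and the likeliest failures are already monitored. With reasonably high confidence, the work should go ahead as planned.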